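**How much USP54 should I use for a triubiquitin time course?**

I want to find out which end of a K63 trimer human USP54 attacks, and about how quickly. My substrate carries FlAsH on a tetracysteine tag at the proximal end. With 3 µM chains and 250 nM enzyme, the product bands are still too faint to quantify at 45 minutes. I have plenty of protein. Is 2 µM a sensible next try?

Switch the label to TAMRA–maleimide before you change the enzyme concentration. FlAsH impairs USP54, so your gel probably understates its activity, and going to 2 µM would only mask that. No established factor corrects for it.

Remake the trimer with a single cysteine in a short C-terminal tail on the proximal ubiquitin, couple TAMRA there, and remove the leftover dye. Digest it alongside unlabeled trimer under matching conditions, checking by Coomassie that both are consumed equally fast. Let the unlabeled reaction decide how much enzyme you use.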